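When you assign glycan structures from exoglycosidase digests, a peak that vanishes after fucosidase is added need not contain fucose. In 2-AB-labelled N-glycans from tsetse saliva, profiled by HILIC, minor fucose-free glycans ending in GlcNAc partly survive jack bean α-mannosidase, yet disappear when bovine kidney fucosidase is also used in 16-hour digests at 37°C. The usual reading would call these peaks fucosylated and overcount fucosylation.

These glycans resist complete digestion by mannosidase because terminal GlcNAc protects its arm. They probably vanish in the combined digest because the fucosidase preparation carries trace β-N-acetylglucosaminidase, which would remove that cap and let mannosidase finish. The combined treatment might instead just trim exposed mannose more completely, moving the peaks with their GlcNAc intact. The same checks protect the assignment either way.

Before calling such a peak fucosylated, digest a separate aliquot with β-N-acetylglucosaminidase alone, beside an undigested control. The Streptococcus pneumoniae enzyme works in a 10 μL reaction in 50 mM sodium acetate for 16 hours at 37°C. Loss of the peak indicates terminal GlcNAc. A glycan can carry both terminal GlcNAc and fucose, so also check the composition of undigested material by mass spectrometry. Fucose contributes 146 Da and GlcNAc contributes 203 Da.

To find out whether your fucosidase is responsible, incubate the labelled pool or a fucose-free, GlcNAc-terminated standard with and without fucosidase alone, matching the combined digest's buffer, dose and time. A 203 Da loss shows glucosaminidase activity, whereas a 146 Da loss from the suspect glycan shows real fucose. No change in the suspect glycan points to the mannosidase step or handling. If you find the side activity, the first thing to try is a recombinant fucosidase or a shorter digest. Repeat the check afterwards, and confirm that a fucosylated standard is still cleaved.

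The loss affects minor peaks, each a few percent of the profile or less, with Sigma-Aldrich bovine kidney fucosidase. Don't assume that it carries over to other lots or suppliers, shorter digests or abundant glycans. Check first under your own conditions.

You can still assign peaks as oligomannose when they resist glucosaminidase, vanish with mannosidase alone and have matching masses. Fucose confirmed by MS/MS of undigested material also stands, whatever happens in the combined digest.

If loss in the combined digest is your only evidence for fucose, leave the peak out of fucosylation totals. Run the separate glucosaminidase digest and the mass check, and count the peak as fucosylated only if its composition includes fucose.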